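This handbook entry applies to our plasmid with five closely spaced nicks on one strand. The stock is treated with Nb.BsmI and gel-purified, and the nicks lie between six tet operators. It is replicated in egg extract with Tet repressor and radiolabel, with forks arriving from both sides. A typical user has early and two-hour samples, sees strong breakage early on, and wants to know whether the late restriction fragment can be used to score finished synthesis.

Clustered nicks are a concern when Cas9 nickase makes them in the reaction. Five tandem Cas9 targets can suppress completion, probably through enzyme that remains bound. Our nicking enzyme is removed before replication, and Tet repressor permits both fork passage and repair. Keep all five sites and score the fragment as usual.

1. Confirm that repressor was prebound for an hour and was also present in the extract. Unprotected nicks are sealed quickly, which is why the matched reaction without repressor serves as the no-collapse control.
2. Run the early samples undigested and measure the linear (L) and circular (C) monomers. Calculate collapse as f = 2L/(L + C), because each event produces one daughter of each kind. Expect a value near one, although quick repair can lower it.
3. If another band hides the linear one, use f = 2(1 − C/C₀). Here C₀ is the highest circular signal in the control, so the missing circles stand in for broken daughters.
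4. Clean up the two-hour samples with phenol–chloroform. Repair products can be very large and are lost on spin columns.
5. Digest the DNA and quantify the fragment covering the nicks, together with bands just below it. Repair often removes whole repeats, and those molecules still count as finished.
6. Divide by a control fragment from the same lane, then by the equivalent ratio without repressor. This corrects for recovery and sets unbroken replication to one.
7. Compare the result with 1 − f/2, adjusted for replication efficiency. Intact daughters supply that much signal even when nothing is repaired.

Report a reproducible excess over this baseline as completed repair synthesis. No redesign of the substrate is needed. The conclusion applies to converging forks, and it does not show that the original sequence was restored or that a lone fork can restart.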